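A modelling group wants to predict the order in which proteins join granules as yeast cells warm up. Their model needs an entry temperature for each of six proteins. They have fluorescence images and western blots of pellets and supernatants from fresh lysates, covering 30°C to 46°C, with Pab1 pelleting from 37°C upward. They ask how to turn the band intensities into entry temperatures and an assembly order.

Let f be the fraction of a protein assembled in cells, and s the share of that fraction surviving extraction. Ignoring background, the pellet holds fs, so the pellet-to-supernatant ratio is

R = fs / (1 − fs).

The model needs f, but the blot determines only fs. If s is small under mild heat and large under severe heat, R rises even when f is constant. A fragile early member then looks like a late arrival. Each protein has its own s, so normalizing to Pab1 cannot correct this.

It follows that s must be raised experimentally before any ranking. Split fresh cultures after stress, keep half native, and treat half with 1% formaldehyde on ice for 1 hour, then 0.1 M glycine. Wash, fractionate and reverse crosslinks for 20 minutes at 95°C.

Fixation adds background, so calculate

E(T) = R(fixed, T) / R(fixed, 30°C).

Rank proteins by the lowest temperature at which E reproducibly exceeds 1 while Pyk1 remains soluble. Recovery is sparsely tested and may be incomplete, so verify thresholds against foci, and use colocalization to establish that the proteins join the same granule.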